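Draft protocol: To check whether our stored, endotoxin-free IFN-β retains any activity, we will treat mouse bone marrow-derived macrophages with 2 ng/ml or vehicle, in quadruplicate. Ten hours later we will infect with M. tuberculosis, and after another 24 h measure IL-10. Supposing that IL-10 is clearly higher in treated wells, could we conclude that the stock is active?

Comments: Endotoxin could mimic activity, but this stock is free of it. The cytokine does precede the stimulus by hours, and such a lag can alter how cells respond. Here, 8–12 h of pretreatment raises IL-12p40 and TNF-α, perhaps by priming, whereas simultaneous addition lowers them. Someone looking for suppression could wrongly discard a good stock.

That error requires a readout whose direction changes with the schedule. The reversal may well occur in these wells, but you are measuring IL-10, which rises on both schedules. A clear increase would answer your question, so proceed as drafted.

1. Add IFN-β or vehicle, and infect ten hours later.
2. Collect all supernatants at 24 h and assay IL-10.
3. Record the stock as active if treated wells clearly exceed vehicle wells.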